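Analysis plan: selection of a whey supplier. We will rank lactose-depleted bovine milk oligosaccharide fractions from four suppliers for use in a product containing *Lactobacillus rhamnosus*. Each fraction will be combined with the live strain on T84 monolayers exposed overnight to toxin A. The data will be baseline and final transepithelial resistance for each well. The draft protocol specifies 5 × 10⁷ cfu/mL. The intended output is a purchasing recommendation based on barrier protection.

The inoculum will be settled before any supplier is ranked. This strain with bovine milk oligosaccharides protects best at a starting 10⁵ cfu/mL, considerably at 10⁴ and 10⁶, and not at all above 10⁷. At the draft density, good fractions could all look inactive, and the ranking would reflect little more than noise.

1. Each fraction will be tested at 5 mg/mL with tenfold inocula from 10⁴ to 10⁸ cfu/mL and with the draft density. Every inoculum will also be run without oligosaccharides.
2. Bacteria will be placed directly on the monolayers without antibiotics, because separation and penicillin–streptomycin each abolish protection.
3. Two hours of pretreatment will precede about 20 hours of toxin, at a level leaving 20% of baseline resistance in unprotected wells.
4. Plates will carry toxin-only controls, each fraction alone under challenge, and 20% MRS broth as the positive reference. Carried-over broth will be tested too. If it protects, we will try washing the bacteria and recheck.
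5. Retention will be calculated as 100 × final resistance ÷ baseline resistance. Protection will be retention minus the mean retention of the toxin-only wells.
6. The working inoculum will be selected from protection in the combination wells. Bacteria-only results will not determine it, as their weak optimum lies a hundredfold higher. Toxin-free readings will not determine it either.
7. No well will be excluded for acidification, since protective cultures reach about pH 5.
8. The selected inoculum will be confirmed in a separate run. The draft density will be retained only if it performs as well as the lighter ones.

If nothing protects despite a working reference, we will withhold the ranking and reconsider the oligosaccharide dose or pairing. Otherwise, we will recommend the supplier whose fraction adds most protection over bacteria alone at the confirmed inoculum, reporting a tie where replicate variation prevents a distinction.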